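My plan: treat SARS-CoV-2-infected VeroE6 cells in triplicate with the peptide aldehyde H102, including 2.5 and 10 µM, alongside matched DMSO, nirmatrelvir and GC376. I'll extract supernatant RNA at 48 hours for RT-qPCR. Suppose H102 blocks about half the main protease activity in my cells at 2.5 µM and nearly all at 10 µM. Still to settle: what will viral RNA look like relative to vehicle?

If I imagine getting this wrong while DMSO, nirmatrelvir and GC376 all behaved, the first thing I'd suspect is toxicity peculiar to H102. Damaged cells make less virus, and none of those controls would show it. To explain a tenfold or larger fall, though, H102 would have to remove roughly 90% or more of the culture's productive capacity. That would be severe toxicity for a peptide aldehyde at 10 µM, and nothing here suggests it. Near-complete protease inhibition already predicts a large fall. A matched 48-hour viability reading in uninfected cells would document the distinction, but I don't expect it to overturn the result.

The other hidden contribution could be cathepsin L, which peptide aldehydes can inhibit and which supports entry into VeroE6 cells. That might deepen the reduction, particularly at the lower dose, so I wouldn't attribute every bit of it to the main protease. It wouldn't reverse the prediction. Drug efflux, often important in this line, is already accounted for because the stated inhibition is inside the cells.

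The virus needs this protease to release its replication machinery from the polyproteins. Blocking nearly all of it should sharply curtail genome production and release. Half inhibition is less predictable, since spare enzyme capacity or a plateau in the vehicle wells can mask it, while successive rounds of infection can compound it.

I therefore expect a dose-dependent fall in supernatant viral RNA. At 2.5 µM I'd expect a partial reduction, though not necessarily to exactly half of vehicle. At 10 µM I'd expect a large one, roughly 90–99% or more, approaching fully effective doses of the reference inhibitors, with any residual inoculum RNA setting the floor.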